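A biochemist would assume that an enzyme is empty after dialysis and gel filtration. Yet human UDP-glucose dehydrogenase made in bacteria keeps hold of a host metabolite resembling its natural inhibitor. The "uninhibited" enzyme is already partly inhibited, and starts with a lag until an alkaline borate wash strips it.

Immunologists likewise treat unfed dendritic cells as antigen-free. But these cells probably display pieces of their own copy of a self protein. A T cell receptor that recognises it can fire before any is fed, show little increase afterward, and be wrongly discarded.

In both readings, the reference sample seems to arrive already treated. Now for my own job.

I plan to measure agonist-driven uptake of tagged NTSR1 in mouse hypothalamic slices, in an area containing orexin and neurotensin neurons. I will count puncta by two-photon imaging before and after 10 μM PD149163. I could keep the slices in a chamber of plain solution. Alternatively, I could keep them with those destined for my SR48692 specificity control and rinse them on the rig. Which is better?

My reference sample could arrive treated too. Local neurotensin, if freed by the blade, corresponds to the bacterial metabolite and the home-made antigen. It would raise my starting count and shrink the apparent drug effect. Unlike the enzyme, though, a slice can't be reset just by stripping off ligand, since the receptors would already have moved. I need prevention.

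I favour the second chamber, with 1 μM SR48692 during recovery and holding, and drug-free ACSF only from the baseline stack onward. In midbrain, leftover antagonist doesn't stop a clear response to 10 μM PD149163. Peptide release is only inferred even there, so I will first run both chambers with hypothalamic slices, imaging every 15 minutes for an hour. I will adopt the antagonist if it gives cleaner baselines and a larger rise.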